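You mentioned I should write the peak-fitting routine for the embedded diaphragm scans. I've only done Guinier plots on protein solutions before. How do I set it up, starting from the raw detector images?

I'd use pyFAI to reduce the images and lmfit to fit the peaks, getting one scan right before automating. The main change from solution work is that muscle scatters directionally, so you need to keep the azimuthal information.

First calibrate the distance and beam centre with your standard, usually silver behenate, and mask the beamstop, detector gaps and bad pixels. Use integrate2d to produce about 500 q bins by 72 angular bins, with Poisson errors. Normalise by transmitted intensity and subtract an average from tissue-free embedding medium, reducing its scale if it oversubtracts, since tissue displaces some medium.

Next, plot intensity against azimuth in a low-q band and fit two lobes 180 degrees apart plus a constant. These mark the equator, which is perpendicular to the fibres, and their width reflects alignment. Extract radial profiles within about 15 degrees of the equator and of the meridian, which runs along the fibres.

Before choosing a model, ask which medium was used, then average the profiles from good tissue pixels and see which peaks survive. In wet muscle, the equatorial filament peaks lie near 0.17 and 0.29 nm⁻¹, but embedding shrinks the lattice, shifting them higher, and may leave only a shoulder. For wax or Technovit 9100, start looking at about 1.4 times those values, and check that the two positions have a ratio near √3. Wax adds its own peak near 1.5 nm⁻¹.

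Meridional collagen orders fall at multiples of about 0.094 to 0.10 nm⁻¹. They can weaken in wax and vanish in Technovit 9100 even when the muscle peaks survive, so their absence doesn't mean there is no collagen. Check that they appear in the average before fitting them or using them to label tissue.

Fit each visible peak over a local window as a Gaussian plus a power law and a constant, using error-weighted intensities without taking logarithms. Start each pixel from the averaged fit, bounding the centre within about 15%. Save the area, width, spacing (2π divided by the peak position, times the order for collagen) and uncertainties.

Finally, inspect residuals for a few dozen pixels, and reject fits that hit a bound or have areas below three times their uncertainty. Run the routine on bare medium too, to see whether it invents peaks. If the signal is weak, bin neighbouring pixels, or just map orientation and anisotropy.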